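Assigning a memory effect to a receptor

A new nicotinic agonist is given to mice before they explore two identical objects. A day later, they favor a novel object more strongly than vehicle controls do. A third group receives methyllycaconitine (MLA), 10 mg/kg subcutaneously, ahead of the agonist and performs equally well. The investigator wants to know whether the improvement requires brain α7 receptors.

The customary reading excludes α7, but it assumes that the antagonist reached its target. MLA enters the brain poorly and at this dose may leave five receptors in six free, plenty for an agonist that needs few. The result is inconclusive. Select the blocker by brain occupancy instead: subcutaneous NS-6740 at 10 mg/kg can approach saturation. Give it ten minutes before a low, effective agonist dose, with controls for the blocker alone. Because the evidence is limited and laboratories disagree, confirm in separate mice that treatment nearly eliminates specific α7 radioligand binding in forebrain.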